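Heart fragments in serum-free medium shed cells onto a thin coat of fibronectin. After one harvest with a protease, later yields can collapse, as though the tissue were spent. Probably the enzyme has removed the coat too, leaving new cells nothing to grip.

Gel filtration can mislead as well. Two proteins held together by opposite charges may part on the column, because salt weakens their attraction while the run dilutes them. Real partners then appear not to bind. In both cases, preparation removes something whose absence is blamed on the sample.

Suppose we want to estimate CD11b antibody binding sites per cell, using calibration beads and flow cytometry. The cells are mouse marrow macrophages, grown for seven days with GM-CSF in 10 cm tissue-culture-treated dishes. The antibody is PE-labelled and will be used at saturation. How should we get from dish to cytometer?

An exposed molecule must survive a release step before it is counted. Such steps seldom confine themselves to their target, so counts tend to fall. Here CD11b is at risk, as the coating and the complex were, and beads cannot correct for sites already lost. Unlike a coating, it cannot be reapplied, so the loss must be prevented.

These cells cling tightly, inviting warm digestion. But Accutase for five minutes at room temperature and ten at 37°C lowers CD11b staining, probably by proteolysis. Rinse with calcium- and magnesium-free PBS, then give 4 mL of Accutase for ten minutes at room temperature only. Collect loose cells into cold medium with 10% serum, gently scrape the rest into cold PBS, and pool. Before quoting a number, compare live-cell intensity with a dish scraped after 15 minutes in EDTA on ice.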